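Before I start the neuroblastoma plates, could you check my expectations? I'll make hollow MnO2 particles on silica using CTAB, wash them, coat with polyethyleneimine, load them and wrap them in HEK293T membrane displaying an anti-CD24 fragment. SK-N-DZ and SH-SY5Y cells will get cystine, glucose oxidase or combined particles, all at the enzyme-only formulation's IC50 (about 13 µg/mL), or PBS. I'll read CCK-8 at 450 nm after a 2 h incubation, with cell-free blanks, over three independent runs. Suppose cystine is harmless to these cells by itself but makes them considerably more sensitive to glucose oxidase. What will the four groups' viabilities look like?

Let's follow the particle first. CTAB could survive synthesis, polyethyleneimine can damage membranes, and internalised MnO2 consumes glutathione and releases manganese. Could the carrier be doing the killing? It would have to kill a substantial fraction of cells at only 13 µg/mL of total formulation, after washing and membrane wrapping. That seems unlikely, whereas even a few percent enzyme loading can generate plenty of peroxide. Our cystine particles share the carrier, so high viability in that group would confirm that it contributes little.

Next we follow the cargo. Co-loading cystine could displace some glucose oxidase, so equal particle mass need not mean equal enzyme. We would need a substantial loss to erase considerable sensitisation, and nothing here suggests one. MnO2 also decomposes some peroxide, but our measured IC50 already includes that.

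Finally, we follow the colour. The particles absorb some light, and glucose oxidase can pass electrons from glucose to the CCK-8 mediator, making formazan without cells. That could inflate apparent survival, but cell-free blanks containing the corresponding particles subtract most of it, and fresh medium before the assay reduces it further.

So we should expect PBS at 100%, cystine particles at roughly 90–100%, glucose oxidase particles near 50%, and combined particles clearly lowest, perhaps 15–30% as a rough estimate. The ordering should hold in both lines, although the enzyme-only value will move away from 50% if their IC50s differ. With cystine alone near control, that extra drop is the sensitisation we are looking for.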